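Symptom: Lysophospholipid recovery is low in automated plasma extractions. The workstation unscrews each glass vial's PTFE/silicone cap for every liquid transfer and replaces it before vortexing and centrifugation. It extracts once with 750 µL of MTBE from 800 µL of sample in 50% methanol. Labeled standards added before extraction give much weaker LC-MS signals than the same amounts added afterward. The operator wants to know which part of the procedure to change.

Likely cause: The lipids are being left in the aqueous layer. Standards added afterward encounter the same background in the ion source, so the difference points to extraction loss.

Closures: Silicone-backed septa cause trouble when repeated needle punctures crack their PTFE facing and vortexed MTBE reaches the backing. Plain PTFE discs and a conical side-port needle are the remedy in that case. This workstation removes the caps for transfers, so the facing stays whole and the existing caps are appropriate.

Action: Add the customary second extraction. After collecting about 520 µL of the first upper phase, add 600 µL of pure MTBE, recap, vortex, and centrifuge. Collect about 860 µL and pool the two portions. Adjust these volumes to the layers you see, finally leaving about 100 µL of organic phase. Avoid premixed MTBE/methanol/water, which can separate in the reservoir.

Confirmation: Repeat the comparison of standards added before and after extraction, and include the normal process blank. Recheck precision before returning the method to service.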